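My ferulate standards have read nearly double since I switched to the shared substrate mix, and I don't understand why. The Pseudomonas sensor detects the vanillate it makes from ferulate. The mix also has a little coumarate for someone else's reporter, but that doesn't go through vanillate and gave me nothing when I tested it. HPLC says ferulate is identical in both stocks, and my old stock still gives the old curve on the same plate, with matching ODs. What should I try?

My best bet is that coumarate is boosting the response to ferulate. Even a little of a second substrate can change uptake, enzyme levels or cell physiology while giving nothing alone. In Pseudomonas, the two generally share the enzymes Fcs, Ech and Vdh, and both can induce them, so coumarate could speed up vanillate formation. Their routes also meet downstream at protocatechuate.

To check, add coumarate to your old stock at the same ratio as in the mix, and run a replicated time course beside both stocks, coumarate alone and no addition. Enhancement means that ferulate adds more signal with coumarate than without. Include a subsaturating vanillate standard with and without coumarate. If coumarate reproduces the increase with ferulate only, faster uptake or conversion is the likely explanation. If it boosts vanillate too, it may be slowing vanillate breakdown or giving a general metabolic benefit, which matching ODs do not exclude.

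If the spike does nothing, check the mix for vanillin or vanillate by HPLC at around 260 to 280 nm, since a trace could raise the signal without noticeably changing the ferulate peak. Compare solvent and pH as well, and remake the mix if any of these is off.

For your measurements, use the old stock if your samples lack coumarate, and match the standards if they contain a known amount. If it varies, try adding enough to every well to saturate the effect, or fall back on HPLC.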